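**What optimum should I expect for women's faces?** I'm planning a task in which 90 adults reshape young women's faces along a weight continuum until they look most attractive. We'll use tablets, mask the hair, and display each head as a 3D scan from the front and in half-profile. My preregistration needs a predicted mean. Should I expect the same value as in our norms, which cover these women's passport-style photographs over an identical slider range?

**Best answer:** You would be taking a number obtained by one method and predicting what another will give. However precise your norms look, their interval describes only the things that varied while they were collected. Anything held constant can move the answer well outside it.

Brain imaging offers an example. One popular denoising program starts from random values, and rerunning it can change which processing pipeline looks best. Resampling participants from a single run never exposes this, because every resample inherits the same start.

Your norms likewise contain many raters but only one presentation, so a missed prediction could be misread as a difference in taste. For young men's faces, two-view 3D gives settings roughly 1.4 BMI units heavier than frontal photographs, enough to remove an apparent preference for slimming from 22. Swapping the raters, or the faces used to build the transform, does very little. Nobody knows why format matters, so for women's faces I only suspect that your norms will run low, and I wouldn't borrow the 1.4.

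Before preregistering, have a pilot group adjust both the photographs and the scans in randomized blocks, with transforms built from the same women. Average each rater's 3D-minus-photograph difference, add that to your norm, and include its uncertainty in the predicted range.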